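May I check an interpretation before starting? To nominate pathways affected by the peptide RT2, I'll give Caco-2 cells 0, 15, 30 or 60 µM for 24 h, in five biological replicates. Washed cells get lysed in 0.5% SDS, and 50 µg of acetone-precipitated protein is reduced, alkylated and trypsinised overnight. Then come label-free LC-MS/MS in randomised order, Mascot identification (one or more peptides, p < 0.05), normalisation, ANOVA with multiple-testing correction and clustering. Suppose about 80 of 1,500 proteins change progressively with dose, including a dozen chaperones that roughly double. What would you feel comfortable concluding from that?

Label-free proteomics compares peptide signals between separate runs, so each measurement reflects protein abundance along with variation in recovery, digestion and ionisation. Weak signals can drop out, and some single-peptide Mascot matches will be wrong. Could that manufacture your pattern?

The errors would have to track dose across five biological replicates. You're digesting equal amounts of protein and normalising, which handles overall loading, while randomising the runs keeps instrument drift from lining up with treatment. Random variation in precipitation or digestion mostly widens the error bars, making a corrected ANOVA harder to pass. With only about 5% of proteins changing, normalisation also has a large, stable background to work from. An individual one-peptide hit could be misnamed, but wrong matches have no reason to converge on a dozen chaperones, and a doubling is comfortably within what this method can resolve. So I don't see a measurement artefact as a credible explanation for the overall result.

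I'd be comfortable concluding that 24 h of RT2 changes the relative abundance of a subset of Caco-2 proteins in a dose-dependent way, including a roughly twofold rise in a group of chaperones. That makes protein folding and the associated stress response your leading nomination. Which chaperones rise will sharpen it: cytosolic HSP70 and HSP90 would point towards the heat-shock response, while BiP and GRP94 would point towards ER stress. Your design suits that aim, so go ahead as planned.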